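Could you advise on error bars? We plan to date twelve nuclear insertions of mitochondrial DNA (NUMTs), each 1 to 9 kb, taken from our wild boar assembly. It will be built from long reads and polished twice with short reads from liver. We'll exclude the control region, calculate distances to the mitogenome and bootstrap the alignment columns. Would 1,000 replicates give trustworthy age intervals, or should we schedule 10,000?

A thousand is plenty, but every replicate will resample the same reconstructed sequence, so none can reveal a bias in the reconstruction. One is possible whenever a low-copy sequence must be recovered from reads dominated by something similar, because the consensus may drift towards the majority.

Your liver reads will cover the mitogenome far more deeply than any NUMT. If some are used to "correct" an insertion, they will erase the differences that record its age. The bootstrap would then put a tight interval around a date that is much too recent.

In pigs, an old, correctly placed NUMT can show 98% identity in one assembly when its real value is about 90%, making it roughly fivefold too young. It has probably been overwritten with mitochondrial sequence. Most loci agree between assemblies, but you can't tell which from yours alone.

Spend the extra time on independent assemblies. Locate all twelve loci by their flanks in other boar and domestic pig genomes, align each copy to one mitogenome, and tabulate identity as well as presence. Orthologues should be nearly equal. Where one is several points higher, rebuild the locus from your raw long reads, using only those anchored in the flanks. Then bootstrap the corroborated sequences, and check each range against the species that share the insertion.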